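Can a screen be reproducible and still pick the wrong winners? I've been reading about testing stromal cell lines for cartilage production with Alcian blue. Good lines deposit blue-staining matrix, while poor ones can hold equally strong stain inside their cells. Total dye overrates the poor lines however many wells are averaged. Repetition cannot divide a sum into its sources.

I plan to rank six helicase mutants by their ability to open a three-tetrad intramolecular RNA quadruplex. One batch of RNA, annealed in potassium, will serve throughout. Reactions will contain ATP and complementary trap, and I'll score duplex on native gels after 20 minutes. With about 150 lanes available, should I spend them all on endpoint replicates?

That could buy a very precise ranking of the wrong activity. Duplex is my total dye, and the unwanted contribution would come from intermolecular quadruplexes formed alongside the intended fold. A mutant that dismantles only those would look competent although the intramolecular form never opened. I can't predict which mutants, if any, behave that way. Just as the cartilage workers must locate their stain, I must find which band supplies my product.

I'll spend the lanes on triplicate time courses, with five points including zero, for the mutants, wild type and trap alone. That takes 120, leaving room for folded RNA, duplex markers and a lithium-annealed sample, in which the slow intermolecular band should diminish. Every RNA species goes into each lane's denominator. I'll rank by proportional loss of the intramolecular fraction, 1 − m(t)/m(0), and use the replicates to test that loss against trap alone. A mutant with flat m gets recorded as showing no detectable intramolecular unfolding.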